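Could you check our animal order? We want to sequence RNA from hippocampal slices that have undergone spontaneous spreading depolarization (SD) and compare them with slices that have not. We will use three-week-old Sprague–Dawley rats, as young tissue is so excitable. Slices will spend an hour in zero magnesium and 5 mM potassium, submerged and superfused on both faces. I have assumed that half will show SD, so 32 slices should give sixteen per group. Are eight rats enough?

Change the preparation before ordering, because your SD group would probably be empty. Submerged rat slices in that solution mostly produce seizure-like events and rarely, if ever, SD. This holds even at three weeks and with your flow arrangement, so more rats are unlikely to help.

If the species is negotiable, use mice and keep the chamber. Expect SD in around four fifths of slices, falling to around one fifth if only the upper face is superfused. Slices without SD then become your scarce group. Divide the target by the rarer fraction: 16/0.2 gives about 80 slices, or twenty mice at four slices each.

If you need rats, pilot a true interface chamber, or trigger SD with focal potassium in randomly assigned slices. Triggering lets you set the group sizes, although your question then concerns evoked SD.

Before freezing any slice, label it from the full hour of CA3 recording, requiring a large negative DC shift and a travelling transmission wave for SD. These planning rates have had little independent confirmation, so base the final order on your pilot.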